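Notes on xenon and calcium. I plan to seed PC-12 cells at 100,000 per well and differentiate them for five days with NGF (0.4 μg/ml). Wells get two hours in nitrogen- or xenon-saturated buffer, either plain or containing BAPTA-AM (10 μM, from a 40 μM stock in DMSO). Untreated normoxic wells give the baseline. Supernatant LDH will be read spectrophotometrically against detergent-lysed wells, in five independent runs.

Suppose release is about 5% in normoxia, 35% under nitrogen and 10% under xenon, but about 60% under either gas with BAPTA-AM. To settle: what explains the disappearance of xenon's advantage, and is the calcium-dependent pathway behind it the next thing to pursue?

The first thing to work out is what else enters the wells with the BAPTA-AM. Reaching 10 μM from a 40 μM stock is a fourfold dilution, so those wells would contain 25% DMSO, roughly 3.5 M. Cells usually tolerate about 0.1–0.5%. Two hours at 25% imposes severe osmotic stress and disrupts membranes, which is exactly what LDH release reports. Neither the plain-buffer wells nor the untreated baseline controls for this.

The suggested numbers fit that explanation. If chelation simply blocked xenon's protection, you would expect release under xenon to rise from 10% towards the nitrogen value of 35%. Instead, both reach 60%, which indicates an additional injury large enough to swamp the difference. BAPTA-AM can itself harm cells, so the overshoot alone doesn't identify the culprit, but 10 μM is an ordinary loading concentration and 25% DMSO is far outside the usable range.

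Replacing a quarter of the buffer with ungassed stock would also dilute the xenon and introduce some oxygen. That is secondary, since it would not readily explain so much extra damage under both gases.

The likeliest reason xenon's advantage disappears is therefore solvent toxicity, and this result would not justify pursuing a calcium pathway. The protection in plain buffer still stands. Check whether the stock is really 40 μM or was meant to be 40 mM. If it is as written, make a 10 mM stock and dilute it 1:1,000, giving 0.1% DMSO. Load and wash the cells before gas exposure, and run matched vehicle and BAPTA-AM wells under normoxia, nitrogen and xenon. Normoxic wells with 25% DMSO alone should confirm the artefact. Calcium becomes worth pursuing if properly diluted BAPTA-AM removes xenon's protection while leaving normoxic cells intact.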